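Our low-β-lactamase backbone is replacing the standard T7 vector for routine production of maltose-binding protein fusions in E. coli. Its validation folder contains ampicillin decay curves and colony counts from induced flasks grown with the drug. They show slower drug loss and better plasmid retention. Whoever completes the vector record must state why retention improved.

1. Grow each backbone with and without ampicillin, both induced and uninduced. Making less enzyme spares the cell as well as the drug, so more ampicillin flasks alone cannot identify the cause. The drug-free induced pair matters most.

2. Sample at induction, every few hours, and overnight. By morning, plasmid-free cells may have overrun both cultures and hidden any difference.

3. Divide colonies on selective agar by colonies on plain agar to obtain retention. Confirm that the plates kill the host but recover carriers fully. A weak marker may need 20 µg/mL, because 100 µg/mL can kill carriers.

4. Subtract standard from new retention in each medium. Similar gains exclude longer selection as the explanation, whereas a smaller drug-free gain supports a role for it.

5. Measure how long ampicillin exceeds the host's minimum inhibitory concentration. Extrapolating from a half-life can misjudge this in either direction.

6. If the gain persists without drug, record it as independent of selection and probably due to lower marker burden. Keep the word "probably", because these steps do not measure burden.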